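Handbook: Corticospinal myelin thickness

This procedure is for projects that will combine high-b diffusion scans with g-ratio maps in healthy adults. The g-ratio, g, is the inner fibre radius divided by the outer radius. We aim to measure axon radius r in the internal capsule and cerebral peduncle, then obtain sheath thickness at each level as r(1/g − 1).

1. Outline coherent segments with good signal. Noise can mislead in single voxels, and spherical variance fails where fibres cross.

2. Make a Rician fit of spherical harmonics to order six on both high shells. Segment averages of the order-zero and order-two norms provide the two inputs.

3. Always derive both the spherical-mean and spherical-variance radii. Each is repeatable here, but the mean version is typically about 10% greater, which makes the calculated sheath 10% thicker too.

4. Check offset with paired tests and agreement with Lin's concordance. Treat neither radius as the reference, because simulated oligodendrocytes and astrocytes increase both, even though somas cancel from the variance.

5. Exclude processing faults. Recover a known radius from cylinder-only signals with our protocol and noise, and repeat the real calculation across parallel diffusivities of 2.0–2.6 µm²/ms. Improve the scan or fit if recovery fails or the offset disappears.

6. If the offset survives, its biological source remains open. Record both values as effective MR radii and tabulate a model-dependent thickness from each.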